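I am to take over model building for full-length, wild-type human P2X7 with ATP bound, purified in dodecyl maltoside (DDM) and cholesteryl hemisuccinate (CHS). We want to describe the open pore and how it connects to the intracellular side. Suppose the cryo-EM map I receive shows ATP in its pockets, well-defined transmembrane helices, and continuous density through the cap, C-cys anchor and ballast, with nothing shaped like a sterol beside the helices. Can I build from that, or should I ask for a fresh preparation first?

What would justify a fresh preparation? Human P2X7 solubilized and purified with little CHS can reconstruct well in its extracellular and transmembrane domains while the cytoplasmic domain comes out faint, which sets it apart from mouse and rat. Its particles can fall into two classes, only one of which shows the cap, C-cys anchor and ballast. Whether a shortage of CHS is actually responsible is unproven.

Faced with such a map, I would classify on the cytoplasmic region and run a gel for proteolysis. If the protein were intact and complete particles too scarce, I would extract again in 40 mM DDM with about 17 mM CHS Tris salt, roughly double the CHS used for mouse. That recipe gives human maps that include the domain, and it is also where I would begin a new preparation.

But the map in question has continuous density through all three cytoplasmic elements. I would already have what a repeat is meant to deliver.

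Does the lack of sterol density change that? No. Even after extraction with about 17 mM CHS, the ATP-bound open receptor shows no CHS and still has its cytoplasmic domain. The two molecules per subunit in the outer leaflet are a feature of the apo closed state. Their absence from an open-state map says nothing against the sample.

So the job is ordinary model building:

1. I will dock a P2X7 starting model and fit each domain into the density.
2. I will rebuild the pore-lining helices, then trace the cap, anchor and ballast as far as the map supports.
3. I will place ATP in its three pockets and leave CHS out, since there is no density for it.
4. I will refine in real space and validate the geometry and the fit to the map.
5. I will calculate the pore profile from the finished model.

I will accept the map as it stands and start building.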